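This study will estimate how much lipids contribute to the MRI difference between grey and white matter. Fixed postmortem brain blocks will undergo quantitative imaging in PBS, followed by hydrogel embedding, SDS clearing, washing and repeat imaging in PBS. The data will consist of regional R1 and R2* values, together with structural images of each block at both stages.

Because cleared tissue can swell up to roughly threefold in volume, dilution may be mistaken for an effect of lipid removal. We will therefore also scan each block after equilibration in 47.5% 2,2′-thiodiethanol (TDE), confirming that its volume is near baseline. For each rate, we will report 1 − C(after)/C(baseline) in both PBS and TDE, where C is white minus grey. Contrast may partly return on shrinking, although evidence is limited, so we will measure this directly. Neither figure is a pure lipid fraction, since TDE alters relaxation and clearing can remove iron.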